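Dear colleague,

Cells begin responding to us before we begin measuring them, and we easily mistake that response for their ordinary behaviour.

Cotton researchers use bacteria to deliver reporter genes into seedlings. Some strains give more signal than others, for unknown reasons, but the stronger ones also provoke more wound-responsive transcription. A promoter's apparent activity may then partly reflect the infection.

Similarly, merely replating MC3T3-E1 bone precursors turns on a stress signal, Xbp1 splicing, for hours, possibly through membrane tension. An experiment run that afternoon starts from an inflated baseline, so the cells should be given a day to settle.

Both procedures disturb what they were meant to reveal. Now to your proposal.

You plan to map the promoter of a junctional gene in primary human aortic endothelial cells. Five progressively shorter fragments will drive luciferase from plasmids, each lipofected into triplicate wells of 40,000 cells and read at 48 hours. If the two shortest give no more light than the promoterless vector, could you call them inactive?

Your delivery step can also be noticed by its recipient. The plasmid corresponds to the bacteria or the replating, and the likely response is innate DNA sensing through TBK1 and IKKε. Here the known tendency is towards low expression, so weak but working fragments could sink into background, and you would misplace the promoter's boundary.

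Because the reporter is itself the probable irritant, you cannot simply leave it out or rely on a rest. Use 100 ng DNA per well, which is 2.5 µg per million cells. Add the kinase inhibitor MRT67307 at 5 µM with the complexes, and again after rinsing at 4 hours. It lifts transgene protein roughly four- to fivefold in complete medium, though the gain may vary among promoters. Treat the promoterless wells identically, withdraw the drug at 24 hours, and read at 48.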